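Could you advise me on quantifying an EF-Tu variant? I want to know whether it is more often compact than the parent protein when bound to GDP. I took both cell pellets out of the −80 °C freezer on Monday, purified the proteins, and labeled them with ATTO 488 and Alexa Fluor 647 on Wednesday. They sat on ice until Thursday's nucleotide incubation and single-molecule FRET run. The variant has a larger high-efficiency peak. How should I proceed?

Your freezer step came before purification and labeling, and that order matters. Spurious molecules at E = 0.9–1 can appear unpredictably when EF-Tu is frozen and thawed after the dyes are attached. Your labeled proteins were never frozen, so you have no reason to relabel on that account.

Go ahead with the ordinary comparison. Select doubly labeled molecules, fit the open and compact peaks identically for both proteins, and calculate compact area over total area, including the high tail. Confirm the difference in at least three measurements from two purifications, handled the same way.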